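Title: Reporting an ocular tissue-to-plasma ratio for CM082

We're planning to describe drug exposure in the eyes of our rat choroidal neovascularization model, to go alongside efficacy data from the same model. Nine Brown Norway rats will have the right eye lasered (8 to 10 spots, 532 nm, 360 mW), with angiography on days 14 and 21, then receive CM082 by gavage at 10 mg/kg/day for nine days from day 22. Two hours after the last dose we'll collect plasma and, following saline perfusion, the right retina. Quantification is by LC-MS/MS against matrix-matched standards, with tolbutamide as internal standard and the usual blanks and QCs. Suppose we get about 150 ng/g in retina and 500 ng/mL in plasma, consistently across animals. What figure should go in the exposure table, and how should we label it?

I'll follow the drug from blood to vial. It reaches the retina across the blood-retina barrier, and my first thought is that the burns could admit extra. However, eight to ten small lesions cover roughly a percent or less of the retina, and sampling comes about a month after lasering. They would need very high local concentrations or extensive leakage to dominate the average. More importantly, the table describes exposure in this disease model, so any leakage belongs in the measurement.

Next comes perfusion, which removes vascular drug and might wash out a little tissue drug. Even without it, a blood space of a few percent would contribute only roughly 10 to 20 ng/g, so residual blood cannot plausibly explain 150.

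At dissection, I think about pigment. Brown Norway pigment epithelium and choroid contain melanin, which can concentrate lipophilic drugs, so adhering fragments could inflate the result. The neural retina normally peels away from most of that pigment, though, and erratic carryover would tend to scatter the values. I would note any dark fragments without assuming that they dominate. From there, matrix-matched standards and QCs reasonably cover extraction and ionisation.

I would enter 0.30, from 150 ng/g divided by 500 ng/mL, in mL/g or unitless assuming a tissue density of 1 g/mL. My label would be "Retina-to-plasma total CM082 concentration ratio, 2 h after the ninth daily oral dose of 10 mg/kg, in lasered eyes of saline-perfused Brown Norway rats (n = 9)." I would give the mean and SD of the individual ratios with both concentrations, and note that this single-time value does not represent an AUC ratio, unbound exposure or penetration into intact eyes.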